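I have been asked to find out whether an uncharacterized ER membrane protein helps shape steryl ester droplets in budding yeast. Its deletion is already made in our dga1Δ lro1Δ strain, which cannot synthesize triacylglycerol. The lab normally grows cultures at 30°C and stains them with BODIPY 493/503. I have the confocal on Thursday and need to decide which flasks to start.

Grow the cultures at 37°C for 24 hours before imaging. At our usual temperature, this background has such sparse, small droplets that even losing seipin looks mild, so I could overlook a real defect. Warmth increases steryl ester content and droplet number, making the seipin defect obvious.

On Wednesday I will inoculate parent, mutant and a matched sei1Δ control at OD600 0.1 in inositol-free synthetic medium with 2% glucose. After checking viability, I will compare counts and full size distributions. I will believe a negative only if the parent gains droplets over a 30°C flask and sei1Δ is plainly abnormal.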